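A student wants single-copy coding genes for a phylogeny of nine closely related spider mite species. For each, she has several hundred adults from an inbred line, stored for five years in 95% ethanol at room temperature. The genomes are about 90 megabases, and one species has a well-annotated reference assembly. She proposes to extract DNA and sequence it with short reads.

Question 1. What would a hasty recommendation to switch to RNA get wrong?

It would solve a problem she does not have. Shotgun sequencing is a poor route to coding genes when genomes are large and unsequenced, as in many spiders, because most reads are noncoding and genes are split across contigs. In that setting, dismissing ethanol-preserved specimens as RNA sources can forfeit thousands of genes, and whole-body TRIzol extraction with amplified cDNA sequencing deserves the first attempt. Her mites have compact genomes and a close annotated reference. Genes should assemble well and be easy to identify, so her DNA proposal is sound.

Question 2. How much sequencing does she need?

The required number of bases equals genome size multiplied by coverage. At 50-fold coverage, 90 megabases requires 4.5 gigabases per species, or 15 million pairs of 150 bp reads. Nine species require about 40 gigabases, plus an allowance for duplicates, overlapping mates and contaminants. That is a modest order.

Question 3. What steps take her from the vials to a tree?

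She first sets aside vouchers from each line. She then removes the ethanol from a pool of mites, extracts DNA, and checks its yield and fragment lengths. Next she prepares indexed libraries, sequences them, trims adapters and assembles each species separately. She removes plant and microbial contigs using coverage, base composition and similarity searches, and assesses completeness with BUSCO, counting complete and fragmented genes separately.

She annotates the assemblies with the reference proteins as evidence, identifies single-copy orthologs, aligns them, and discards poorly aligned regions. Finally, she infers a tree from the concatenated alignment and compares it with a species tree estimated from the individual gene trees. If one assembly is unusually incomplete, she checks its coverage and DNA quality before ordering more reads.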